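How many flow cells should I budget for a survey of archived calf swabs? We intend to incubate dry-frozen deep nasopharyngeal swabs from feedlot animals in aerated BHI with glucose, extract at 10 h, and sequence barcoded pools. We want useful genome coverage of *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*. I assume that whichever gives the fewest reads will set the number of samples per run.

**Best answer:** Try four more hours of incubation before buying more flow cells. Ten hours looks sufficient because total 16S has plateaued, yet in some culture-positive swabs, at any rate, *H. somni* DNA doesn't peak until about 14 h. Its typical coverage is then at least tripled. *P. multocida* peaks at the same time with a smaller gain, and *M. haemolytica* tends to yield more sequence too.

Use one briefly thawed swab head per 14 mL BHI with 1% glucose, vigorously stirred at 35°C beneath a breathable seal.

Your archive may run to a different clock. Take three or four known positives plus a negative, spin down 1 mL at 0, 8, 10, 12, 14 and 16 h, and quantify each species by qPCR as copies per mL. Graph the positives apart from the negative so that it doesn't mask the increase. Provided *H. somni* rises, pick the hour when all three are jointly highest.

Plan on 14 h, sequence the pilot pellets from the hour you confirm, and set your samples per flow cell from their coverage.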